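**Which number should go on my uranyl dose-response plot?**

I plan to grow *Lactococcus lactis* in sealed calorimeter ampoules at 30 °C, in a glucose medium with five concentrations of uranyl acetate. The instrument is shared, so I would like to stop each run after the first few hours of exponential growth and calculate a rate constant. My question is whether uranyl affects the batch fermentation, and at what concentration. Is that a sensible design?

**Best answer**

Your runs would stop before the part of the fermentation that uranyl affects most. In the *L. lactis* strain where this is established, uranyl barely changes early growth, while rising doses lower the second heat-flow peak and shift it to lower cumulative heat. Your rate constants could look nearly identical in cultures that are substantially inhibited later.

Book longer slots and proceed as follows.

1. Start with vehicle controls and two doses spanning your range, each in triplicate from one small inoculum. Include cell-free uranyl blanks.
2. Record until heat flow is back near baseline. This matters most, since no analysis can recover a peak you never recorded.
3. Subtract the blanks and integrate heat flow, P, from inoculation to obtain cumulative heat, H, which tracks biomass formed.
4. Overlay P against H for all ampoules. The initial slope gives your early growth rate. Keep the time plots too, because this view hides lag.
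5. Compare the height and position of each later peak with the control. Look for changes that exceed replicate scatter and what the initial slope predicts.

If you want a model, fit each phase separately, omitting transitions and late tails, to P = r0·H·(H0 − H)/(H0 − H + Hf). Here r0 is maximal growth rate, H0 is extrapolated heat at nutrient exhaustion, and a larger Hf means lower apparent nutrient affinity. Report all three, since r0 can rise while affinity falls, leaving the initial rate unchanged. That describes the curve and does not show that cells compensate. Fitting has not been shown to beat plain peak measurements.

If the curves coincide or differ by one constant factor in heat flow, initial rate and lag suffice at those doses in your medium. If later peaks change independently, run all five concentrations to completion and plot each phase's response against dose.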